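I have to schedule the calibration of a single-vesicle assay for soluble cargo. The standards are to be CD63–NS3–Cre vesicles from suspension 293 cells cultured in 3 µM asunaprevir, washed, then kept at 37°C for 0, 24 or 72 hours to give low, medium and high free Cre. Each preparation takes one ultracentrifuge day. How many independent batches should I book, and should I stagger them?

Before counting replicates, I notice that my whole range comes from a reaction progressing after its material has left the cell. Activity in cells is no assurance of activity after isolation, and without it, different incubation times are just copies of one sample.

That is what happens with these vesicles. Inhibited production leaves the Cre almost completely anchored, and 72 hours of warmth adds no appreciable release, though the reason isn't known. Every standard would be near zero, and extra batches would only make the assay look convincingly unresponsive.

I'll book three paired preparations to start, each with and without asunaprevir. The drug-free culture supplies free Cre, apparently because cleavage is slow enough to allow sorting first. I'll harvest at 48 hours, isolate at 4°C, blot each preparation and mix the pairs to vary the share of drug-free vesicles. Everything goes to −80°C, with no staggered incubations.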